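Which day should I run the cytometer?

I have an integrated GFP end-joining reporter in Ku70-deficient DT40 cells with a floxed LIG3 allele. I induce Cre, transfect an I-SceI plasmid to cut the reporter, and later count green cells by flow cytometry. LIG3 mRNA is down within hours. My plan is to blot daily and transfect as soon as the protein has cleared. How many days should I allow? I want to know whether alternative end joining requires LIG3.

Best answer: Your cells will probably die before that lane clears. Expect ligation activity to be almost gone by days 2 to 3, apoptosis from about day 4, and a visible band throughout. It might be inactive protein or antibody cross-reactivity. Either way, schedule from a functional pilot.

Take induced and untreated samples on days 1, 2, 3, 3.5, 4 and 5, and measure apoptosis in each. Break the cells by freezing and thawing three times in hypotonic buffer, extract at 500 mM KCl, spin and dialyze.

Set up 20 µl reactions with 20 mM HEPES pH 7.5, 80 mM KCl, 10 mM MgCl2, 1 mM each of ATP and DTT, 50 ng of plasmid cut to leave cohesive ends, and 0.5 to 2 µg of extract. Leave them at 25°C for an hour, remove protein and run an agarose gel. Add up circles, dimers and multimers as P, call the linear band L, and read P/(P + L) against a dilution series of untreated extract. Crude extract is fine because LIG1 and LIG4 contribute little in this tube, whatever they do in cells.

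Then challenge the negative samples. Going from 0.5 to 5 µg should still give no joining, and spiking in about 5 ng of pure LIG3 should bring it back. Cross-check with nick ligation using labeled oligo(dT) annealed to poly(dA).

Arrange for cutting and repair to happen after activity reaches its floor, usually around days 3 to 3.5. GFP takes time to appear, so check that you can read it before apoptosis climbs. Repeat in nulls kept alive by a different mitochondrially targeted ligase, which removes both the deadline and the worry about trace LIG3. An unchanged GFP frequency is plausible, since LIG1 supports alternative joining.

Not every lab sees the same pattern, so use the pilot to test it with your line and antibody.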